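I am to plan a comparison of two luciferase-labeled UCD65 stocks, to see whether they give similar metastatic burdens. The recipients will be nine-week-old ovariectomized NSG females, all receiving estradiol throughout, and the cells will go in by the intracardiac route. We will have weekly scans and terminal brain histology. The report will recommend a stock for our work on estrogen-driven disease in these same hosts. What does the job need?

My first thought is whether our usual expectations fit the recipients. They mislead when someone moves UCD65 into NSG mice over a year old and assumes that leaving out estradiol will keep disease low. Those animals develop brain and body metastases anyway, even without ovaries. Mine will be nine weeks old and all supplemented, and the recommendation concerns only that host. This is an appropriate model for estrogen-driven disease, so I will use the standard protocol.

I will size the two groups from our usual incidence and variability in young supplemented animals, after agreeing on how large a difference between stocks would matter. I will assign mice at random and give both groups the same estradiol regimen.

On injection day, I will prepare the stocks identically and alternate between them, so that neither sits longer on ice. Each mouse will get 500,000 cells in the left ventricle.

For the weekly scans, I will draw one region over the head and another over the body, and read each against tumor-free background. Luciferin dose and the delay before imaging will stay fixed, so that the curves are comparable over time.

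I expect disease both inside and outside the brain. The welfare sheet will therefore carry our normal endpoints, which are excessive systemic burden, 15% weight loss, neurological deficits, and difficulty eating or drinking.

At collection, I will take one hemisphere from each mouse and cut six 20 μm sagittal sections at 300 μm intervals for H&E. A labmate can code the slides so that I count lesions blind.

Then I will compare head signal, body signal, and lesion counts between the stocks and make the recommendation. My next task is to order the young mice and book the imager.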